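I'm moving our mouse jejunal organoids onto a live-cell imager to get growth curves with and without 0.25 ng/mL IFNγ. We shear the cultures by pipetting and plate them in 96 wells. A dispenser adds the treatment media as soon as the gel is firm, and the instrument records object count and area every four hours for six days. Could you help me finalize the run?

Program two dispenses, the first containing only ENR (EGF, Noggin and R-spondin medium). Newly sheared fragments are wounded, and even 0.25 ng/mL IFNγ stops some from establishing. Your curves would show that loss as growth inhibition. Normalizing to vehicle won't remove it, because it arises from injury and cytokine together.

1. Log the shearing time and leave every well cytokine-free for the same interval, at least 90 minutes. A 24-hour interval fits your scan schedule.
2. Take a baseline scan, then exchange into IFNγ or vehicle.
3. Renew those media two days later.
4. After four days of treatment, exchange into plain ENR. Five days can deplete Lgr5-positive stem cells, even if the early curves rise nicely.
5. Image through day 6. Plot count relative to baseline for survival, and area for growth.

The timing rests on one laboratory's work, and four days is not a proven safe limit. On your first plate, reserve wells for immediate IFNγ and immediate vehicle. A deficit found only with immediate treatment shows how much your original program would have distorted the counts.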